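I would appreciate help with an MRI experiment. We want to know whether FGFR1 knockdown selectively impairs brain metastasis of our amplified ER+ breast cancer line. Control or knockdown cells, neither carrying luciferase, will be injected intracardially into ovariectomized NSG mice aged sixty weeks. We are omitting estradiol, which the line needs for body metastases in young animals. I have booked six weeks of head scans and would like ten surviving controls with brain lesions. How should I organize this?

The biggest change is to plan for disease throughout the body. Aged mice can support extracranial ER+ metastases without estradiol, even after ovariectomy. Head scans would miss that burden and could make a systemic knockdown effect look specific to the brain.

1. Pilot the control cells in ovariectomized mice of the same age. Record survival, brain incidence and body involvement. The available expectations rest mainly on one line, and MRI may detect lesions at a different stage than luminescence does.

2. Add chest and abdominal scans, with skeletal coverage where practical. Assume that most or all controls will develop extracranial tumors until your pilot shows otherwise.

3. Agree on systemic humane endpoints with your veterinarian. Cover weight, body condition, breathing and mobility alongside neurological signs, since body disease may force euthanasia first.

4. Extend the booking to several months. Brain disease develops more slowly in these hosts than in young supplemented mice.

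5. Calculate enrollment as N = k/(s × p), where k is the target, s is survival and p is brain incidence among survivors. Provisional values of s = 0.65 and p = 0.8 give 20 controls for an expected ten, or 25 for 90% assurance. Adjust for early tumor-related removals, and check statistical power for the knockdown comparison separately.

6. Randomize the mice, and analyze brain and body burden as separate outcomes. FGFR1 dependence can appear confined to the brain in young supplemented hosts yet extend to the body in old ones. To separate age from hormone status, add young ovariectomized groups with and without estradiol, plus aged intact mice.

7. Require lesions to enlarge on serial scans, using tumor-free mice of matching age as references. Confirm them with blinded parenchymal counts in spaced brain sections and examination of excised organs.

8. State conclusions for the host tested. Non-ovarian estrogen persists, so growth here would not establish complete estrogen independence.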